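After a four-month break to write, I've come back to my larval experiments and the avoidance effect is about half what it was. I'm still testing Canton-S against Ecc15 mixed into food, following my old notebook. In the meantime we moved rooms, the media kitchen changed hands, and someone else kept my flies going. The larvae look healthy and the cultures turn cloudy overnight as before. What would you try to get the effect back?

I'd start with fresh Ecc15 from the minus 80 stock, because a cloudy overnight only tells you that something grew. A plate or working stock left for four months may have lost potency or been contaminated. Streak it out, grow a single colony in LB at 29 to 30°C with good aeration, and check the shaker's real temperature, since Ecc15 does poorly at 37°C. Match your old culture age and final OD, and plate dilutions to confirm the live dose.

My next suspect is the food, especially if you've already gone back to the freezer. Ask the new kitchen staff exactly what they make, including the yeast, LB formulation and preservatives. More propionic acid or Tegosept could suppress the bacteria you mix in without bothering the larvae. Make a small batch of assay food and LB yourself to the old recipes, and compare viable counts from your food and theirs at the end of an assay. If you use patches of yeast paste, ask about the plates underneath too. Ecc15 seems to need their nutrients to become repellent, so a change to plain agar can remove the effect even with normal counts. Try patches rested for 30 minutes on homemade LB agar alongside your current plates.

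Then consider the room and the flies. Put a temperature and humidity logger where the plates sit, and run them covered under even light at your old temperature. Rear larvae from a four-hour egg collection at controlled density, because a different temperature shifts their stage at a given age and older larvae start wandering regardless. If the stock went through a bottleneck or might have been mixed up, get Canton-S from a backup or the original source.

Your raw numbers can narrow this down today. If controls now leave clean food more often, look first at staging, food texture and the room. If controls are unchanged and fewer larvae leave Ecc15, favor the bacteria, their survival in the food or the plates. Then run current and freshly revived bacteria in both kitchen and homemade food, with three plates each and matching clean controls. If nothing restores the effect, compare the replacement flies with yours after two generations on the same food, and try a two- to fourfold higher dose.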